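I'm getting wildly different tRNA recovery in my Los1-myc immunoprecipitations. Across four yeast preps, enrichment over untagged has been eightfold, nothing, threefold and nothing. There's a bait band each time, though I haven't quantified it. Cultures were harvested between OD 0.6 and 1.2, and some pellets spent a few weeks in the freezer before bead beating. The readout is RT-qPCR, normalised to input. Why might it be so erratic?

My best bet is variable loss of RanGTP. Los1 holds tRNA tightly only with Gsp1-GTP, and lysis exposes the complex to the GAP Rna1, so small differences in time or temperature can decide what survives. Add 2 to 5 µM GTP-loaded Gsp1-Q71L at lysis, include 2 to 5 mM magnesium, chill between beating cycles and limit binding to an hour.

Next comes culture state, because nutrient limitation alters Los1 localisation and tRNA traffic. Harvest at OD 0.6 to 0.8 and snap freeze promptly, without lingering in glucose-free washes. A few weeks at minus 80 should be harmless.

The ratio itself may also be noisy, since a three-cycle shift in the untagged background accounts for eightfold. Check this today by plotting percent input separately for tagged and untagged samples, and quantify the bait on your existing blots. In future, spike a foreign RNA into the eluates before extraction to track losses.

Then split three independent lysates with and without Gsp1-Q71L, treating untagged controls identically. Consistent enrichment only with Gsp1 points to complex stability. If bait and spike recovery are steady but qPCR still jumps around, check by northern, as tRNA modifications impede reverse transcription.

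If you need occupancy in the cell, or can't get the protein, crosslink cultures with formaldehyde before harvest and reverse it before extracting RNA.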